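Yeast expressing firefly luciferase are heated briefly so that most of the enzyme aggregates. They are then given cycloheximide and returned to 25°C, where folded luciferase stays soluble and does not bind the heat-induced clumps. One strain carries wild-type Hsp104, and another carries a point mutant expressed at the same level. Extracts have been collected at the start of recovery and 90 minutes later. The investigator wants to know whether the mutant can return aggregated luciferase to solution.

The answer can be read directly from the rise in soluble luciferase during recovery.

Such a reading can mislead when aggregates keep consuming the soluble pool. In a weak yeast prion variant, for example, fiber ends go on capturing monomer after translation stops. Soluble protein falls in the control, and extra release may show up only as the loss of that fall. Here, however, folded luciferase does not join the clumps at the recovery temperature. There is no continuing capture for release to overcome, so the starting level is a fair baseline.

1. Use several independent cultures of each strain, heated identically. Include a strain lacking Hsp104 to measure recovery by other routes.
2. Lyse all samples in the same way, remove unbroken cells with a gentle spin, and save a portion as the total.
3. Centrifuge the remainder to pellet the aggregates, and collect the supernatant.
4. Quantify luciferase in the total and the supernatant by immunoblotting, keeping the signals within the linear range.
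5. Confirm that total luciferase holds steady. Degradation of aggregates would raise the soluble fraction without returning any protein to solution.
6. For each culture, calculate the share recovered as (soluble after − soluble before) / (total before − soluble before).
7. Test whether the mutant's recovery exceeds zero and exceeds that of the strain lacking Hsp104. Then compare it with wild type to judge its relative activity.

A clear rise beyond the deletion control shows that the mutant supports resolubilization. If wild type recovers well and the mutant stays flat, the mutant has no detectable activity under these conditions, and that flat signal can be taken at face value. Measuring light output as well will show whether the recovered enzyme has also refolded.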